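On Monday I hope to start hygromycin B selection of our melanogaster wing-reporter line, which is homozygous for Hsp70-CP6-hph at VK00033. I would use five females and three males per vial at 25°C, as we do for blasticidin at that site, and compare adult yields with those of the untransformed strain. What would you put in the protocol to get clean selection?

Add heat shock. Unlike your blasticidin flies, these hph homozygotes need it during development, and you risk losing them without it. Beginning 24 hours after setup, bathe the vials, three-quarters submerged, at 37°C for 30 minutes every two days for a week, keeping them at 25°C in between. Remove the parents and wait another two weeks. Heat both strains across at least 35 to 65 µg/mL and on solvent alone. Then use the lowest dose that kills all untransformed offspring while keeping carrier yield near that of the heated solvent control.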